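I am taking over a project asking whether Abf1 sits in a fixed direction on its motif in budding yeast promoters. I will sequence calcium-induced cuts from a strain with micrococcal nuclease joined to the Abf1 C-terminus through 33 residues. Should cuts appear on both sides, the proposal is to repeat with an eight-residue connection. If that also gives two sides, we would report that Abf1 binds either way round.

That report would mistake symmetric cutting for unoriented binding. A protein can face one way while its nuclease reaches both flanks. The second strain would settle nothing, because C-terminally tagged Abf1 cuts on both sides with either linker. Shortening doesn't sharpen these patterns, and at the bench some fusions stop cutting altogether.

I need a sound profile first. I'll give permeabilized cells 2 mM calcium at 30°C for about 30 seconds, orient strong motif matches (p < 0.001) by strand, and average ends per base over 100 bp. Counts get multiplied by genome size over mapped fragments, and then I subtract free nuclear nuclease treated likewise.

Since I expect two flanks, the more useful second construct has the enzyme at the other terminus. Moving the tag can change sidedness, though it may not for Abf1. One-sided cuts would reveal orientation, whereas another symmetric profile would leave the question open.

I'll keep the long linker and spend the cloning effort on an N-terminal fusion.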